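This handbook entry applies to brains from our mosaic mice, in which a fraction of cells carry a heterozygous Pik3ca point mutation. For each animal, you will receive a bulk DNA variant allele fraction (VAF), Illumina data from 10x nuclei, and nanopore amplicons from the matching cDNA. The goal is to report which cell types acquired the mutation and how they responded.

Accepting every consensus with a valid barcode can inflate the mutant count and make the mutation seem more widespread than it is.

1. Tabulate Illumina barcode and UMI pairs for Pik3ca in retained nuclei, because these corroborate that a molecule existed.

2. Call genotypes from quality-weighted UMI consensuses twice, once requiring a tabulated pair (strict) and once just a barcode (permissive). Keep both, because Illumina misses some real molecules.

3. Compare each mutant fraction with the expected range of one to two times VAF. Tighten read and UMI support if it is severalfold higher, as that suggests artifacts.

4. Report carrier types from strict calls only. Write "unresolved" for poorly sampled types, where carriers are easily missed.

5. Send microglia that remain mutant for DNA confirmation before filtering. Their status in human cortical dysplasia divides labs, and the strict error rate has not been established.

6. Test expression within carrier types using permissive calls, which supply more nuclei. Some are false, so confirm each effect's direction with strict calls.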